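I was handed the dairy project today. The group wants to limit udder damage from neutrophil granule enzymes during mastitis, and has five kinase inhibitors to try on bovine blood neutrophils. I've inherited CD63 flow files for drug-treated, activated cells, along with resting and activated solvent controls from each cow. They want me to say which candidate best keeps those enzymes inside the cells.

These files can't settle it. CD63 also rides on other vesicles, so depending on its target, a complete blocker might look only half effective. I don't know that gap in cattle, so I'll measure secreted myeloperoxidase alongside staining and check viability.

I also need resting wells for every drug, because kinase inhibition might lower starting CD63 and flatter a candidate.

For each cow, I'll take activated minus resting within each treatment, then calculate 100 × (1 − drug difference / solvent difference). My recommendation will follow the average myeloperoxidase result.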